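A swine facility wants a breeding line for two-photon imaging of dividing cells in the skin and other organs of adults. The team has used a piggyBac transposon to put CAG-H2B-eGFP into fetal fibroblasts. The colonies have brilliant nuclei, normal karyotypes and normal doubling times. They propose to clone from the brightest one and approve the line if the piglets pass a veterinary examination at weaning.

**1. What could that examination miss?**
Pigs strongly expressing H2B-eGFP can start life normally, then develop severe neurodegeneration at three to five months. Excess fusion protein is the probable, unproven cause, and transposon delivery does not address it.

**2. What should the team build?**
They should knock promoterless IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, preserving actin's stop codon and polyadenylation signal. This gives roughly half the brightness, ample for seeing chromosomes, and supports healthy breeding animals.

**3. When can the herd expand?**
It can expand once founders and offspring walk normally well beyond five months.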